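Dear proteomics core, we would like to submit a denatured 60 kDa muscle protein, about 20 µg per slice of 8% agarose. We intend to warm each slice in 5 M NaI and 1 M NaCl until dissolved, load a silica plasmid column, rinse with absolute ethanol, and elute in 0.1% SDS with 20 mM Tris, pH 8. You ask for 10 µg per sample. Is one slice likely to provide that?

Thank you for sending the details. We always look at what a sample goes through just before it is immobilised, and yours is heated with nothing to protect it. Changes at that stage can stay hidden throughout loading, then emerge as a refusal to leave the support.

With your method, the salts should put most of the protein on the silica, but expect much of it to remain there. Oxidation during warming may tie the chains into aggregates, although this is unproven. We cannot give a firm yield, but one slice could well miss our minimum, and pooling slices would merely waste more.

What makes the difference is having a reductant present during the melt. Adding it only to your elution buffer is too late. For each 100 µl of gel, use 1 ml of 7.5 M NaI and 400 µl of 3.75 M NaCl, then add 15 µl of fresh β-mercaptoethanol, about 1%, before warming. Stop as soon as the gel dissolves, and continue as you describe. One slice should then give roughly 15 µg.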